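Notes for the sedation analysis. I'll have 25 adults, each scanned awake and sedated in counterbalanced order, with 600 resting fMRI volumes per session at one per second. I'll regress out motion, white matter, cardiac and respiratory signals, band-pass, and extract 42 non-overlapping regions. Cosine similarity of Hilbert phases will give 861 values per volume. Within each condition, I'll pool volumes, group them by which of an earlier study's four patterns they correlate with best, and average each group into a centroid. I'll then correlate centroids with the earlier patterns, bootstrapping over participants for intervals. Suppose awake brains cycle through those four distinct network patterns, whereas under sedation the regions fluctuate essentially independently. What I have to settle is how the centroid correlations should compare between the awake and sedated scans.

Correlating centroids with earlier patterns is a test of replication when the centroids are found independently, as in unsupervised clustering. Yours are built by selecting volumes for their resemblance to those same patterns. Even with independent regions, every volume matches one template best by chance. Averaging preserves that selected resemblance and cancels the unrelated fluctuations.

The question is whether this bias is large enough to matter. A single noise volume will correlate only weakly, roughly 0.03 to 0.05, with its winning template. But you have 15,000 volumes per condition, or about 3,750 per group. Even allowing for band-pass autocorrelation, that leaves hundreds of effectively independent samples, enough to produce centroid correlations of roughly 0.5 to 0.8, depending on bandwidth and template overlap. Bootstrapping participants will simply put narrow intervals around the same bias. Phase coherence by itself would not favour those particular patterns; the template assignment does that.

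Expect substantial positive correlations in both conditions, therefore. Awake values may be higher, but sedated values will not fall towards zero and could look like preservation of all four patterns. Correlation ignores amplitude, so it hides how faint the sedated centroids are.

Run the entire pipeline on surrogates with each region independently time-shifted or phase-randomised. Awake data should exceed that null, while sedated data should match it. Also compare centroid amplitudes and single-volume fits, and cluster each condition without the templates before matching. Those comparisons should reveal the loss of coordination.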